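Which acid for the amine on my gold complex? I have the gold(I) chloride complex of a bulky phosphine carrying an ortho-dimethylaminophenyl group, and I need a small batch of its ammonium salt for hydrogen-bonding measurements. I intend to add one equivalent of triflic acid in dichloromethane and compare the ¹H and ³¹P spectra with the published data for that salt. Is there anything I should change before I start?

Best answer: Your plan is fine. The time to worry about triflic acid is when this ligand is on silver chloride. There it protonates phosphorus and pushes the metal off, even when added cold. For that complex you would use 1 equiv of HCl in dichloromethane at −70 °C, which protonates nitrogen and preserves the Ag–P bond, and you would keep the sample at −50 °C or colder.

You have gold, however, and the N-protonated triflate salt of your complex has already been characterised with the metal still on phosphorus. Changing to HCl would also change the counterion, so your spectra would no longer be directly comparable with the published ones.

Take spectra of the neutral complex, add the acid, and record them again in the solvent used for the literature data. Look for the N–H signal and matching N-methyl and ³¹P shifts. A singlet in the proton-decoupled ³¹P spectrum is normal here, because gold gives no resolved splitting of the kind silver does. Go ahead with one equivalent of triflic acid.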